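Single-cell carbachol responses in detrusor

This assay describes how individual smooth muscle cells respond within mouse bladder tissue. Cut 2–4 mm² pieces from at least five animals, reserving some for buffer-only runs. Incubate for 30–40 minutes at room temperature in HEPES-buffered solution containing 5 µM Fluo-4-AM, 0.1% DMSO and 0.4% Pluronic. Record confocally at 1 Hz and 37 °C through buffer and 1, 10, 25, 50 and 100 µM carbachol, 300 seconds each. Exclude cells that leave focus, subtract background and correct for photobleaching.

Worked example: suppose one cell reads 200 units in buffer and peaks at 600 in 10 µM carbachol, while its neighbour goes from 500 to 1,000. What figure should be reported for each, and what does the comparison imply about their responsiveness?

The raw increases, 400 and 500 units, depend on how much Fluo-4 each cell contains, and loading in intact tissue is uneven. Dye content, however, multiplies resting and stimulated fluorescence alike, so dividing by each cell's own baseline cancels it. Fluo-4 also buffers calcium, which normalisation does not correct, but the extra dye would have to halve the neighbour's fractional rise to explain this difference. Added buffer mainly blunts brief transients. With modest loading and 300 seconds of stimulation, during which influx and store release keep supplying calcium, so large an effect is unlikely.

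The brighter baseline could instead reflect higher resting calcium, leaving less room before saturation. Taking rough values of 350 nM for the dissociation constant and 100 nM for resting calcium, the first cell's dye would be about 22% occupied. If calcium alone made the neighbour 2.5 times brighter, its dye would be about 55% occupied and could not quite double its signal. More dye or more cell volume in the optical section is the likelier explanation.

Taking the readings as already corrected, the figure to report is ΔF/F₀. The first cell gives (600 − 200)/200 = 2.0, and its neighbour gives (1,000 − 500)/500 = 1.0, equivalent to F/F₀ values of 3.0 and 2.0. The first cell is therefore the more responsive at 10 µM carbachol, with twice the fractional fluorescence increase despite its smaller raw change.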